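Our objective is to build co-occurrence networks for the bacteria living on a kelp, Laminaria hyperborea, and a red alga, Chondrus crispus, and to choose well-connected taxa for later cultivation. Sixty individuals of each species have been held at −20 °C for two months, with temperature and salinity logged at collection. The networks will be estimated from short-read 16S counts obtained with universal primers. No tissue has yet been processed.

We will wash the bacteria off the thawed tissue and separate them from algal debris before lysis. Swabbing or grinding would break host cells and release chloroplast DNA, which our primers amplify. Deleting those reads afterwards cannot restore bacterial depth, and the resulting false absences would distort the networks.

After removing holdfasts and growth zones, we will cut 1.5–5 g per individual into even pieces. These will be covered with sterile phosphate-buffered saline containing 1% BFR Peroxyvir, a detergent–enzyme biofilm remover, and shaken for two hours at 25 °C and 180 rpm. Any replacement product will need its own pilot, since DNA from burst bacteria will not sediment. A 15-minute spin at 300 × g will clear debris. The supernatant will then be spun for 10 minutes at 10,000 × g and 4 °C.

Pellets will be extracted without beads, because bead-beating soil kits tend to raise chloroplast carryover. We will start with GeneJET Genomic for Chondrus and QIAamp Fast DNA Stool for the alginate-rich kelp. Low concentration will not disqualify a kelp extract, as freedom from inhibitors matters more.

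These choices rest on few species, so we will first check them on triplicate pieces of each host. Where host fluorescence allows, SYTO9 staining before and after washing will show detachment. Extracts will be amplified neat and at tenfold and hundredfold dilution, with further purification if only dilutions work. Reagent blanks will be sequenced. We will judge options by bacterial read count, the fraction of taxa common to all replicates, and chloroplast fraction, f.

Total depth will equal the bacterial target divided by (1 − f). For example, a target of 30,000 requires 45,000 reads if f is one third, which is plausible for a red alga. Each host's protocol will then stay fixed, because recovery shifts abundances. Without a mock community, we will not claim that the profiles give true proportions.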